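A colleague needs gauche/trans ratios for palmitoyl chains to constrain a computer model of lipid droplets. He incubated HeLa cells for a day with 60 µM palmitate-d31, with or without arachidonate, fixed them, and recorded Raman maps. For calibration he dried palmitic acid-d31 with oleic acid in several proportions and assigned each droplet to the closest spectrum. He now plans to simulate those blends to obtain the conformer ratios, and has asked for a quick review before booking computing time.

Ratios obtained this way would describe blends that probably do not resemble his palmitate-loaded droplets. A closest match always exists, even when every candidate is wrong. Such droplets can have a narrow, ordered C–D band that the fatty acid blends fail to reproduce, probably through incomplete mixing. Liquid, oleic-rich blends are too disordered to help.

The essential correction is to switch to DPPC-d62 and DOPC. Although droplets are mostly neutral lipid, these phospholipids cover almost the entire cellular range. He should proceed as follows.

1. Prepare chloroform solutions with x = DOPC/DPPC-d62 running from 0 to 8 at intervals of 0.5. Dry them on calcium fluoride and record about ten positions apiece at room temperature.
2. Verify that positions agree and that the series matches droplets from both treatments. Palmitate alone should fall near 0, while unsaturated droplets may reach 5–8.
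3. Trim the references to 2000–2300 cm⁻¹, subtract the slope and normalize. Build y(x) by regressing intensity on x at every wavenumber, using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8.
4. Exclude weak pixels and fit the rest by least squares to αy(x) + βb + γν + δ. Here b is measured background, ν is wavenumber, and neither α nor β may be negative.
5. Examine residuals, particularly at x = 0. Droplets peaking below pure DPPC-d62 should be reported as out of range, since their disorder is probably overestimated.
6. Simulate matching bilayers by molecular dynamics, fit the palmitoyl gauche/trans ratio to p + rxⁿ/(q + xⁿ), and convert each fitted x. Expect a rise from about 0.15 to a plateau slightly above 0.4, where differences in x carry little information.

His model should not take x as droplet composition or viscosity, and the conversion assumes that conformation dominates band shape. Support for these references comes mainly from overlays with fixed HeLa spectra, so he should set tolerances from his own replicates and revalidate before applying the values at 37 °C.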